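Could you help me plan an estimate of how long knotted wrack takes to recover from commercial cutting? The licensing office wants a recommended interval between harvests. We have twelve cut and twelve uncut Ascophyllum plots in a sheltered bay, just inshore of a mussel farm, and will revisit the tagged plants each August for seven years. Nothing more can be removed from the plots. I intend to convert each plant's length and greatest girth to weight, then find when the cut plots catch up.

Change where you put the tape before the first survey. Measure girth 2–3 cm above the holdfast, because your canopy is likely to receive mussel spat during those seven years.

Length times maximum circumference squared predicts the weight of clean plants very well. However, mussels tie shoots together with byssus threads. If you measure around them, 10% extra girth becomes about 20% extra biomass, and a heavy settlement in the cut plots could pass for recovery. You would then recommend cutting too soon. If you pull the shoots apart, you break the regrowth you are following.

I would proceed as follows.

1. Define an individual as everything growing from one holdfast, and record its length, L, to the longest tip.
2. For plants over 10 cm, record the basal circumference, c, around all shoots, with constant tape height and tension. Note fouling and leave tangles alone.
3. Take only length for plants of 2–10 cm, and count anything smaller.
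4. Measure about 200 plants outside the plots in the same way, including previously cut ones. Harvest, clean and weigh them to obtain mass, B.
5. Fit ln(B) = a + b ln(L × c), and compare it with fits using L × c² and length alone. Fit small plants separately on ln(L). Check that sites and cutting histories can share an equation.
6. Back-transform each prediction and multiply by exp(s²/2), where s² is the residual variance. Sum by plot, divide by area, and follow the ratio of cut to uncut biomass through time.

Expect a looser calibration, so base the harvest interval on plot totals. Repeat some readings and check your totals against nearby harvested quadrats. The mussel effects are known from field experience and have not been quantified, so examine your fouling notes alongside any apparent jump in recovery.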